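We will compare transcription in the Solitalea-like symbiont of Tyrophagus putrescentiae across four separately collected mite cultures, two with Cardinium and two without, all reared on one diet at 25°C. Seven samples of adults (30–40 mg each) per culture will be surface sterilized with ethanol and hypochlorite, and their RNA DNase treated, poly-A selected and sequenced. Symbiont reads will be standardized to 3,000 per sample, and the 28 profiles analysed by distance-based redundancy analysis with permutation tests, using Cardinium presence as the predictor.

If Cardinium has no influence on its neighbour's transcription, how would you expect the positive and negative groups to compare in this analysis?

Let's start by counting what is independent. We have 28 profiles, but Cardinium status varies across only four cultures. Each culture has its own history, host genotype, microbial community and perhaps symbiont strain. A common diet and temperature won't erase those differences, and all seven samples from a culture share them.

How large must they be to matter? With no structure, one predictor explains about 1/27 of the variation, or 4%. Now suppose culture identity explains 30%, as an illustration. Four cultures give three independent contrasts, so an arbitrary two-against-two split captures about 10% on average. That gives a pseudo-F near 3, against roughly 1 when samples are shuffled freely, which is often ample for significance with many genes. Culture differences of that size are quite plausible.

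Could counting noise drown them? Spreading 3,000 reads over roughly 1,000 genes gives three per gene, so most are poorly measured. But an abundant transcript with 100 reads has only about 10% counting error, and a twofold culture difference would stand out. Poly-A selection also discards most bacterial mRNA, leaving a biased remnant. That limits what the profiles represent, but won't make the cultures alike.

We could instead shuffle whole cultures, as the design requires. Then we run out of permutations: there are only three distinct ways to divide four cultures into pairs, so the smallest possible p-value is 1/3.

We should therefore expect the positive and negative groups to separate, quite likely significantly under sample-level permutation, even if Cardinium does nothing. That result would show only that these cultures differ. We can describe all four and compare the Cardinium split with the other two pairings, but attribution needs more independent cultures or replicated infected and cured lines from the same background, preferably sequenced after rRNA depletion.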